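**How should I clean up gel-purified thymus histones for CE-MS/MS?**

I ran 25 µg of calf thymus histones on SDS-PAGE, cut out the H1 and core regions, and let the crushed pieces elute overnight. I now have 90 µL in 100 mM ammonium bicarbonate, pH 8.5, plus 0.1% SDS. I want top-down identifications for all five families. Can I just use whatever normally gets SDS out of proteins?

The detail that matters is that your histones are sitting in SDS at pH 8.5. The normal cleanup is acetone precipitation, and from a basic eluate it can leave you with plenty of H4, no detectable H1, and ladders of +98 Da peaks masquerading as proteoforms. The ladders probably come from acetone condensing under basic conditions and the products reacting with protein. Don't count on an ice bucket or quick handling to save you.

Use trichloroacetic acid (TCA), which brings H1 down with the core histones:

1. Slowly drip 30 µL of 100% (w/v) TCA into your 90 µL and mix by inversion. That makes 25%.
2. Keep it on ice for half an hour.
3. Pellet at 10,000 × g for 10 minutes at 4 °C and gently pipette away the liquid.
4. Rinse with 500 µL of ice-cold acetone and spin at 16,000 × g for 5 minutes at 4 °C. Repeat once. Brief contact should be less risky with an acidified pellet.
5. Leave the tube open at room temperature for 20 minutes, take the pellet up in 100 µL of LC-MS water, and dry it in a vacuum concentrator.
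6. Dissolve it in 50 mM ammonium acetate, pH 9, at your working concentration. This buffer is basic, so all the acetone must be gone first.

I wouldn't substitute a gel filtration column or methanol/chloroform/water, as either can cost you much of certain histones.

This advice rests on thin evidence, so rehearse with a five-histone standard. A gel of the starting material, eluate and redissolved pellet will tell you whether each band was lost during elution or cleanup. Budget for losing about half in total. Also compare spectra before and after processing, looking for retained H1 and no new ladder. TCA favors H1 over little H4, so divide each family's amount by its fractional recovery before reporting ratios. Recheck if you later load much less or use more SDS.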